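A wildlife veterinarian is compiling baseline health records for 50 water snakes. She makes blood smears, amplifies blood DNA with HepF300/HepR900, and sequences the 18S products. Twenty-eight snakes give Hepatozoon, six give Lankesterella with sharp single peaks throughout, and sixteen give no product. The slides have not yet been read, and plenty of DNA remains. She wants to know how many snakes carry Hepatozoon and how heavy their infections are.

**Question 1. Can she report Hepatozoon prevalence as 28/50?**

She can report it only as a minimum, because the six Lankesterella snakes have unknown Hepatozoon status. Despite being designed for Hepatozoon, this primer pair preferentially copies eimeriorinids such as Lankesterella and Schellackia when both groups are present, even though eimeriorinids are usually scarce in blood. Sharp single peaks are thus compatible with a double infection, which is quite plausible where Hepatozoon is so common. For P positives and U unresolved animals out of N, detected prevalence runs from P/N to (P+U)/N. Here that is 28/50 to 34/50, or 56% to 68%.

**Question 2. What would settle those six records?**

She should run their blood DNA through a hemogregarine-specific PCR, such as the HEMO assay, or a melt-curve qPCR. Tail tissue would be a less sensitive substitute. Finding gamonts on a slide also demonstrates hemogregarine infection, but an empty slide leaves the question open. Only a negative independent molecular result justifies writing "not detected." She then tabulates each parasite against each method, counts every verified positive, and recalculates the range.

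**Question 3. How should she measure intensity, and what remains uncertain?**

Ideally she runs qPCR on all 50, since the sixteen without a product may include light infections. She brings extracts to one concentration, such as 10 ng/µl, uses plasmid standards spanning 5 to 500,000 copies, and sets the cutoff where replicates start disagreeing by over one cycle. She compares melt peaks with her own controls and confirms extra peaks by sequencing. Mixed samples count toward prevalence but get no intensity value, as their fluorescence comes from two products.

A Hepatozoon-only result still cannot exclude Lankesterella. The masking effect also rests on few observations, so she should try prepared mixtures if co-infection becomes important to her records.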